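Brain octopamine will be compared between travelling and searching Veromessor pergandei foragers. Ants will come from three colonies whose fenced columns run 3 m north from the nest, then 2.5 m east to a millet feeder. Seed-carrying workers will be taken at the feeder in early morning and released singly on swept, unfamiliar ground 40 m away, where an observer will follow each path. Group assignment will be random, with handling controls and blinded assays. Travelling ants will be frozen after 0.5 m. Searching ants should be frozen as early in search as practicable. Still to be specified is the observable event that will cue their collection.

The two legs place the nest about 3.9 m from the feeder, on a bearing near 220 degrees. A solitary desert forager such as Cataglyphis would run most of that distance after displacement and then begin looping, which suggests collection at the fictive nest. Veromessor pergandei, however, combines path integration with a pheromone-marked column, and these workers will be moved from that column to ground without its odour. They may abandon the homeward run well short of its full length. A distance cue could therefore collect ants that have already searched for long and unequal periods.

Elapsed time has the same weakness, compounded by changes in walking speed with seed load and morning warming. Pausing or dropping the seed is also unsuitable, since either can follow handling, and a searching ant may keep her load. The cue must come from the shape of each path, which the observer is already following.

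The bend in the route complicates that choice. An ant could head southwest along the direct vector, or west along the last leg and then south. The latter would produce a right-angle turn during ordinary travel, so the threshold should comfortably exceed 90 degrees. Waiting for a complete loop would remove more doubt, but would allow octopamine additional time to change. A brief, sustained reversal offers the best compromise.

Collection will therefore be cued by the first turn, abrupt or curved, that takes the ant at least 135 degrees from her established heading and is maintained for 10 cm, wherever it occurs. She will be frozen immediately. Because search could begin almost at release, both groups must first complete 0.5 m of directed travel, with failures excluded identically. A few preliminary releases without freezing will confirm that such reversals lead into looping rather than resumed travel. Confidence is high that turning is the right kind of cue, and moderate for the exact thresholds, which will be fixed before sampling begins.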